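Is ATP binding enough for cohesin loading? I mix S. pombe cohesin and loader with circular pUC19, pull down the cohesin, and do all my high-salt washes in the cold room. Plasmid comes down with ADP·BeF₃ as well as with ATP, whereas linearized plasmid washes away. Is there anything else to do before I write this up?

Incubate the washed beads at 32°C for 60 minutes in nucleotide-free buffer with 500–750 mM NaCl, then rewash and measure retained DNA over input. Without hydrolysis, cohesin stalls with DNA encircled between Smc3 and the loader. That enclosure withstands cold salt and lets linear DNA escape, so it passes both your tests without being loaded. Prolonged warmth empties it, while hydrolysis-loaded rings largely stay. Treat ATP, analog and no-nucleotide samples alike, keeping half of each on ice for comparison. Expect the analog band to fade toward background, and don't assume a few minutes will do.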